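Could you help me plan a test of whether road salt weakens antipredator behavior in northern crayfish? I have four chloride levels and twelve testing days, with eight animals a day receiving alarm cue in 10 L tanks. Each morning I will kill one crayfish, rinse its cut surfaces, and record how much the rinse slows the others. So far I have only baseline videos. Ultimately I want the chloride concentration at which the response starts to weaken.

Standardize the cue first, because changing donors daily could blur that threshold. Rinse stays active for about a month frozen, so three donors can replace twelve. In one session, collect 100 mL from each, including both sexes. Filter, pool and immediately freeze fifteen 20 mL aliquots at −20°C. Each day, thaw one, dilute it to 200 mL, and deliver 20 mL per tank within 3.5 hours, testing every chloride level. Labs report mixed results with freezing, so check cue against water in unsalted tanks throughout. Then model the response against chloride.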